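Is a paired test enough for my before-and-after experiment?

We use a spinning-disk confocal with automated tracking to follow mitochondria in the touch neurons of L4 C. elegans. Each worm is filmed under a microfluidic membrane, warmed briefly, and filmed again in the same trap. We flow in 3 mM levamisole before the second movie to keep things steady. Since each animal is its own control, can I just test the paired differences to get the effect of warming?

No, because every second movie contains the effects of both warming and levamisole. Staying in one trap does not protect you. The drug alone can roughly double the share of mitochondria in motion under a membrane. Expect anterograde speed to go the other way, falling by something like a quarter. Neither pairing nor automated tracking removes those changes.

The best fix is to film both time points without drug, alongside unwarmed worms on the same schedule. If you need paralysis, use separate warmed and unwarmed animals with matched dose and exposure at imaging.

Support for those effect sizes is thin, and your exposure time may matter. Check using unwarmed L4s in three conditions: trap only, levamisole on agarose, and trap with levamisole. Aim for about 15 each, keeping trap pressure, axonal region, movie length, and tracker settings unchanged. Compare each animal's moving/total ratio across groups by ANOVA with corrected pairwise tests, and examine speeds separately by direction. If drugged worms behave alike on either mount but differ from the trap-only group, the drug is the cause.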